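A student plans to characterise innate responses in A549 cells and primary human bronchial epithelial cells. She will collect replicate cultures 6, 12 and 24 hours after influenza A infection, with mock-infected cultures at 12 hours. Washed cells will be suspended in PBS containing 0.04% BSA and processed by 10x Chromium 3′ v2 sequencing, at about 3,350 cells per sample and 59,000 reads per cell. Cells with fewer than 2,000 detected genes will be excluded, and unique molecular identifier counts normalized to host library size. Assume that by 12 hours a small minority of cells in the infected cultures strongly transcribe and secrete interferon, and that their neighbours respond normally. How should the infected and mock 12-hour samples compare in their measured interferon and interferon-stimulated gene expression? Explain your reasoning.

The main measurement concern is that this chemistry captures only roughly a tenth of each cell's mRNA. However, a cell strongly transcribing interferon should contain hundreds of copies or more, leaving tens of counts. Weak producers may be missed, but strong ones should be visible. If, for illustration, 1% of cells produce it, you would sample about 30. Interferon-stimulated genes are easier still, because many are induced together across many cells, so scattered zeros will not hide the response.

Influenza's host shutoff could also push heavily infected cells below 2,000 genes or inflate their normalized values. That may bias the exact producer frequency, but at 59,000 reads per cell, responding neighbours should pass comfortably, and host-only normalization prevents viral transcripts from diluting their signal.

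You should therefore expect the infected 12-hour samples to show IFNB1 and IFNL transcripts in a small subset of cells, giving a low culture-wide average, against virtually none in mock. Genes such as ISG15, IFIT1 and MX1 should be clearly elevated across a much larger fraction, because secreted interferon acts on neighbours. This pattern should hold in both cell types, although baseline and magnitude may differ.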